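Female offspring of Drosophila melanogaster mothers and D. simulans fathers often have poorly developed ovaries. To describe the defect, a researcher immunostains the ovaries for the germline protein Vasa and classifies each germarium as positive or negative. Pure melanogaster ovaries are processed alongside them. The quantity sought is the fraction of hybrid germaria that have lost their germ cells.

Equating unstained with empty can greatly exaggerate loss. Negatives comprise truly empty germaria, a fraction E, plus occupied ones missed at rate m, so apparent loss is E + m(1 − E).

The DSHB rat monoclonal recognizes only the melanogaster parent's Vasa, while only simulans Vasa has been detectable in hybrids through stage 3. Thus m could approach one, making loss look total.

Score instead with an antibody validated on germaria of both species. The error remains unquantified, so estimate m by co-staining and counting the share of its positives that the monoclonal overlooks.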